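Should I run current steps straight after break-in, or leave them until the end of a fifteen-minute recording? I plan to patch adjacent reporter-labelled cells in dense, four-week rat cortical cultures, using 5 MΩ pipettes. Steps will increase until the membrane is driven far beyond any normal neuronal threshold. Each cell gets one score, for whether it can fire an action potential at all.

Best answer: You would be testing cells just after pushing on them, and freshly disturbed cells can display behaviour that the disturbance created. Specifically, approaching and sealing sends a calcium wave through nearby neurons, lowering responders' thresholds by about 2 mV for a few minutes. Anyone measuring threshold, gain or spontaneous rate should wait 5–10 minutes after the latest seal.

That may well happen in your dish, but to mislead you it would have to change a score. Your steps will fire a spiking neuron with or without those 2 mV, and so small a shift won't give an inexcitable cell action potentials. Run the steps straight after break-in and move on.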